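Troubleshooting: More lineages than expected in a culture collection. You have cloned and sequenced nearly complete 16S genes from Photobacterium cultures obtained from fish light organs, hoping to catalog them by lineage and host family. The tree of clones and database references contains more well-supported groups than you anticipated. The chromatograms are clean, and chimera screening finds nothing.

**Possible cause:** One genome can carry divergent 16S copies that cluster apart, even with high bootstrap support.

**Check:** Add individual copies from complete genomes to the tree. If each genome's copies cluster together, skip filtering. If they separate, that division cannot represent different symbionts.

**Fix:** Align sequences of at least 1,400 bases and locate recurring blocks that distinguish copies within strains. Classify both clones and references by these positions, leaving out ambiguous cases. Analyze one type at a time, starting with the commonest among references, and tally exclusions by host.

Realign with outgroups, then run parsimony, maximum likelihood, and Bayesian inference. Use 1,000 bootstraps for the first two and confirm convergence for the third. Catalog a clade as host-specific only if all three recover it, preferably from several fish and sites.

**What to expect:** In Endozoicomonas, roughly a third of sequences may fall outside the main type, and methods can conflict on two-thirds of splits after filtering. Those proportions may differ in Photobacterium, so count your own.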